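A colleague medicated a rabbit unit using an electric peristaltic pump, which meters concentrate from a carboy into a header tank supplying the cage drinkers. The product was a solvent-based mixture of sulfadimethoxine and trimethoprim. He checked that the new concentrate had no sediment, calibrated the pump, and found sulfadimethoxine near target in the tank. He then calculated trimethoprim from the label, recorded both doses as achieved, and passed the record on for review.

Measure trimethoprim itself, alongside sulfadimethoxine, in water from several cage drinkers. The checks so far show only that the pump works and one drug reaches the tank. Most of the less soluble trimethoprim can go missing between concentrate and drinker, despite solvent and an absence of sediment. Only assays will show whether this rig loses it.

Sample the carboy and drinkers before refilling and about 1, 4, 8 and 12 hours afterwards. Obtain each dose by totalling drinker concentration times intake per kilogram across the day. Meanwhile, amend the trimethoprim entry to "not determined".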